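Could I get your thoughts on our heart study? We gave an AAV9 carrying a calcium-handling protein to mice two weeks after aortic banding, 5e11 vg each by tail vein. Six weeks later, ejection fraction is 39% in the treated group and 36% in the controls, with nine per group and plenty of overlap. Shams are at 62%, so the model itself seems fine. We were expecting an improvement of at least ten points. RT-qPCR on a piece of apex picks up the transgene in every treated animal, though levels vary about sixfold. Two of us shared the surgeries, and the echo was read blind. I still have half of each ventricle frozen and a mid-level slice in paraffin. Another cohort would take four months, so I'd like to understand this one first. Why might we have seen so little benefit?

My best bet is that too few cardiomyocytes made enough protein. Your dose is reasonable, but RT-qPCR can be positive with sparse transduction, and apex may not represent the whole ventricle. Stain the paraffin slice for the transgene or its tag, with WGA to outline cells, and count positive myocytes. Then run a Western for total target protein against controls and shams. If it's SERCA2a, don't boil the lysate, because it aggregates.

Coverage well below half, or barely increased protein, would point to delivery or expression. Vector genomes per diploid genome separate those: low copies call for retitering and perhaps retro-orbital injection, while good copies with little protein implicate the cassette.

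Next, banding variability could be hiding a benefit. If your SD is around eight points, your confidence interval runs from roughly minus five to plus eleven. Reanalyze with surgeon and, if recorded, pretreatment EF or band gradient as covariates, and plot EF against protein.

If expression is good, treatment may have come too late, since AAV9 takes two to three weeks to build up. Heavy fibrosis on picrosirius red would favor earlier dosing. If controls haven't lost the protein, it may not be limiting.

Before another cohort, confirm coverage in a three-week dose pilot, then randomize by surgeon and baseline echo, with 12 to 15 per group.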